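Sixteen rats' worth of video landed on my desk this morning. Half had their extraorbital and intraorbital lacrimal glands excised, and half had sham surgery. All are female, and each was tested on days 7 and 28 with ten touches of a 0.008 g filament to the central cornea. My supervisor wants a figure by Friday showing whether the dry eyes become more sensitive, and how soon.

A yes or no per touch would be quickest, but it could turn day 7 upside down. Eyes at that stage may respond poorly while the filament presses and then blink as it comes away, inflating the total beyond sham.

So I need two columns, filled in blind to group. One records closure starting while the tip is on the cornea, including blinks that push it off. The other records a new closure immediately after it leaves. I will try half a second for that, checking untouched footage of the same length to see that spontaneous blinks seldom intrude.

The main panel will show the percentage of valid touches positive in the first column. Two more will show the percentage positive only in the second, and their sum. Three pressure responses plus five release-only responses out of ten would thus mean 30% sensitivity and 80% combined.

Support for this early reversal is thin and comes from males, so I will check both days for it. If present, it goes in the legend as reduced pressure responses with increased release blinking, cause unknown.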